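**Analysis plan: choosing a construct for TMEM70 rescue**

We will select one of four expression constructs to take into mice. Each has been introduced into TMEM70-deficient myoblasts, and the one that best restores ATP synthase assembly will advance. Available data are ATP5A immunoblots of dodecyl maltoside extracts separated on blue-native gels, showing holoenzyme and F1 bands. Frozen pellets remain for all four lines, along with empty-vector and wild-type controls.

The ranking will rest on fresh extracts run by high-resolution clear-native PAGE. Coomassie G-250 can itself split F1 from Fo, so the existing blots may understate rescue, perhaps unequally between lines. This effect is documented only qualitatively and has no established correction.

Samples and buffers will contain no Coomassie. Instead, 0.05% sodium deoxycholate and 0.02% dodecyl maltoside in the cathode buffer will supply charge. Each construct's semi-quantitative score will be holoenzyme signal divided by total lane ATP5A signal. Selection will proceed only if wild-type lanes show little or no free F1.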